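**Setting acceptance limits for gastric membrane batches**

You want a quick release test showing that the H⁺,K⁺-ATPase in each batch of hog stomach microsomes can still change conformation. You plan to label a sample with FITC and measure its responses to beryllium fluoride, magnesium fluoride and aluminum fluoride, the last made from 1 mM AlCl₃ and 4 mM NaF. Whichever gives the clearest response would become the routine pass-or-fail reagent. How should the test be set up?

Do not select the reagent by the size of its response. Aluminum fluoride will win, because it produces a large fall in fluorescence from these membranes, whereas actual phosphorylation changes the signal by only about 8%. That fall is doubtful evidence of a conformational change, so a release test built on it might pass batches without measuring the property you care about. Showing that the reagent inhibits the pump does not validate the test. Labeled enzyme responds almost normally to all three inhibitors.

Set up the test as follows.

1. Divide the labeled sample into matched aliquots at the same protein concentration, pH and temperature. Record a stable baseline for each.
2. Form true E2P in one aliquot with 5 mM MgCl₂ and 5 mM phosphate. Expect a rise of about 7–8%.
3. Give a second aliquot 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂. Expect a rise close to that of E2P.
4. Give a third 5 mM MgCl₂ and 10 mM NaF. Expect a decrease of about 8%.
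5. Correct for dilution with a buffer-only addition, and calculate each response as 100 × (plateau − baseline)/baseline.
6. Repeat on batches of known good activity to set tolerances for your instrument. Judge new batches on the direction and size of both analog responses alongside their own E2P response.

If a batch must also be qualified for work on the aluminum fluoride state, use radiolabeled antagonist binding or a structural method. The same aluminum mixture is usable in both. When an antagonist is included, state on the certificate that the result applies to antagonist-bound enzyme.

Write the release specification around E2P, beryllium fluoride and magnesium fluoride, and omit aluminum fluoride from the fluorescence worksheet.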